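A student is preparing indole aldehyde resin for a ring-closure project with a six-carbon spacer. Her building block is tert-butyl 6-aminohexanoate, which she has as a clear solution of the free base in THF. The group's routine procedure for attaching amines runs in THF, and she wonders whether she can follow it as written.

**When does routine loading need replacing?**
It needs replacing when an unprotected ω-amino acid will not dissolve. Then 3:2 acetic acid/methanol is used, with plentiful 3 Å sieves removed before reduction, because trimethyl orthoformate gives poorer loading in that mixture.

**Does that describe her material?**
No, her building block is an ester and is already dissolved in THF, so she has no need for acetic acid as a solvent.

**How should she proceed?**
She should form the imine with the routine dehydrant, including orthoformate if specified, reduce it as usual, and measure the batch's loading.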